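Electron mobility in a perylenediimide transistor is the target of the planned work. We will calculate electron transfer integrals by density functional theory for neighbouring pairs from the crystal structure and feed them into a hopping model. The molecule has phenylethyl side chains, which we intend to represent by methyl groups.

Before production, we will calculate the dominant pair's integral with both methyl and full chains, using identical geometry and settings. In perylenediimide dimers slipped about 3.2 Å lengthwise and 0.4 Å sideways, this trimming cuts the singlet fission coupling by about 40% while sparing excitation energies, and ethyl comes within roughly a tenth. Whether electron transfer shares that sensitivity is an open question, but it would bias our mobility. If the integrals disagree beyond our tolerance, we will try ethyl, then longer caps. Each distinct pair will use the shortest cap matching its full-chain value.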